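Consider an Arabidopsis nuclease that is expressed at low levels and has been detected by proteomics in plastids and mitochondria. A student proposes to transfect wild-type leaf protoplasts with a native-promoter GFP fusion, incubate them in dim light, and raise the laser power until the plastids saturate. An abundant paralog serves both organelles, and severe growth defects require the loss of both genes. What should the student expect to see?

It is tempting to predict two labelled organelles, one bright and one dim. However, this design looks for a minor protein in cells that retain a major one of overlapping function. Under those circumstances, a compartment that the minor protein can reach may show no detectable signal. The major protein needs no tag to affect the picture. The mechanism has not been established, and with only one pair as precedent, the outcome for another cannot be promised.

The student should therefore be prepared to see plastids alone, even at saturation. Higher power leaves the paralog where it was. Reading that image as a complete map would deny the nuclease a possible role in mitochondria, despite the proteomic evidence.

A sound design compares the native-promoter fusion in wild type and in a verified knockout of the paralog, with a UBIQUITIN10-driven fusion in wild type as a second test. Transfect them together, wait about 24 hours, and image both genotypes at the same settings, scoring overlap with a mitochondrial marker in single optical sections. If the nuclease has a concealed pool, mitochondria should appear in the knockout and under the strong promoter. The student should then report both organelles and the conditions that revealed each, without using mutant brightness to estimate the wild-type amount.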